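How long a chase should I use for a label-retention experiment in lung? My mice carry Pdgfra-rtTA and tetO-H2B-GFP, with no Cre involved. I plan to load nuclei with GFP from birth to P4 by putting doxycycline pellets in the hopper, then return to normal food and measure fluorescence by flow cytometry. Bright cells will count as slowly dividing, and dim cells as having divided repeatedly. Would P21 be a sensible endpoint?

Your entire loading period falls before the pups can eat pellets. All their doxycycline would arrive in milk, which is probably insufficient for good induction. A cell that never became bright would then be scored as one that had divided many times, whichever endpoint you chose.

Begin loading by injecting the newborns themselves with doxycycline, 100 mg/kg intraperitoneally at P0. Dissolved at 10 mg/mL in sterile saline, that is 12 µL for a 1.2 g pup, delivered through a 30-gauge or finer needle. Offer the dam 625 mg/kg doxycycline chow from birth until loading ends. Do not count on injecting her instead, as the drug would still have to pass through milk.

Collect some pups at P4 and measure both GFP intensity and the proportion of PDGFRα-positive cells that are green. Support for direct dosing is qualitative and comes from Cre reporters, so run pellet-only and undosed animals alongside. If loading is patchy, look for leakage at injection, then try repeat doses in a pilot. Once the starting population is reliably bright, P21 is a reasonable first endpoint to test.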